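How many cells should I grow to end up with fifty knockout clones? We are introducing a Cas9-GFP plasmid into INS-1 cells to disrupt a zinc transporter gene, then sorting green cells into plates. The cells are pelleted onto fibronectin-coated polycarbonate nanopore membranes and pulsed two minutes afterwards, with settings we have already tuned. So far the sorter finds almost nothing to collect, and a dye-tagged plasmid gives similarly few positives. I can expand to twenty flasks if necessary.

Hold off on the flasks, because your yield probably reflects the membrane. Pelleted cells still seem to need quick adhesion to seal over pores, and two minutes on fibronectin may not provide it. Untreated and PVP-coated polycarbonate also perform badly.

Apply an alumina layer about 12 nm thick using atomic layer deposition at 90 °C, and expect much greater delivery. Evidence on fibronectin is slim, so confirm this side by side, measuring tagged plasmid directly after pulsing. Then count live green cells per membrane at 48 hours and scale from that, allowing for editing and cloning losses.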